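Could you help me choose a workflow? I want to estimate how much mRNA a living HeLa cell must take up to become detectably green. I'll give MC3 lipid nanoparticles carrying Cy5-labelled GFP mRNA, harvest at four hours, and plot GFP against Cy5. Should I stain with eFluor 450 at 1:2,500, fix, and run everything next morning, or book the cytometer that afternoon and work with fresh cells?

Your estimate depends on cells that hold cargo but stay dark, and a single stain would vouch for their health. When a delivery vehicle also injures cells, some can pass such a stain, possibly because probes differ in how they cross damaged membranes. Here they would add bright Cy5 events with no GFP, making the required uptake look too high.

Within hours, these particles can create a damaged population with low forward scatter, nearly normal uptake and almost no expression. Your dye catches only about half of it, whereas propidium iodide (PI) and Annexin V catch essentially all. They need unfixed cells, so book the afternoon.

Stain with 5 µg/mL PI and titrated Annexin V in calcium-containing binding buffer for 15–30 minutes at room temperature in the dark. Dilute in that buffer and acquire without washing. Back-gate the Cy5-positive, GFP-negative events onto scatter to see where they lie, and fit your threshold using only stain-negative cells in the main scatter population.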